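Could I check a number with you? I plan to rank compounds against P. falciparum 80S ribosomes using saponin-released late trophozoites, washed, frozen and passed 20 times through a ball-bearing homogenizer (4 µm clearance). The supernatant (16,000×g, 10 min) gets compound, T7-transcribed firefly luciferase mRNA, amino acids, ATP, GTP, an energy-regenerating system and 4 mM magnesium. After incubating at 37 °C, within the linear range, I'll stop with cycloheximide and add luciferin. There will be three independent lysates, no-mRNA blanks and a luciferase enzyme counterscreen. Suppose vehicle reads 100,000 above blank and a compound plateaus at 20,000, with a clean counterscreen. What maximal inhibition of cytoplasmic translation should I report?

The obvious reading is 1 − 20,000/100,000, or 80% inhibition. Your readings are blank-subtracted and in the linear range, and the counterscreen argues against an effect on luciferase itself.

What makes me pause is the plateau. Could the remaining 20% come from mitochondrial or apicoplast ribosomes that the compound doesn't touch? If so, cytoplasmic inhibition would really be complete. But those ribosomes would have to make a fifth of your luciferase, and they are a small minority to begin with. Organelles that survive homogenization should largely pellet at 16,000×g, and any still suspended have membranes that exclude your mRNA. Ribosomes that do escape would need their own initiation factors and tRNAs, now heavily diluted, and would face a message designed for eukaryotic initiation, at a magnesium concentration that is low for bacterial-type translation. I can't see that adding up to an appreciable signal, let alone 20,000 counts.

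So the simple reading holds. Report 80% maximal inhibition of cytoplasmic translation, with the spread across your three lysates.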